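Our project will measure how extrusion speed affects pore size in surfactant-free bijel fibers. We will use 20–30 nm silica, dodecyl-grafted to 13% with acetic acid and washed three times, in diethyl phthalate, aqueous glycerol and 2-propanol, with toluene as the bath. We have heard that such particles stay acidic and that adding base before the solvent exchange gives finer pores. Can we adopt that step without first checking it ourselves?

Yes. These are the particles and liquids for which the adjustment works. The washed dispersion sits near pH 3 and, used directly, yields uneven fibers with pores as large as roughly 10 µm. Taking it to pH 8 brings the network below 1 µm. More negative charge on the particles is the likeliest reason, but the benefit does not depend on that explanation being right.

Preparation: Add 0.1 M NaOH gradually to each washed aqueous batch until it reads pH 8, staying well clear of pH 10, above which silica dissolves. Centrifuge and redisperse twice in 2-propanol, ending at 30–40 wt% solids. Record the final aqueous pH for each batch.

Analysis: At each speed, measure pores by confocal microscopy from fiber center to edge. Record aligned water cavities separately, as they persist within the fine network. Dried-film contact angles respond too little to pH to serve as a batch check.

Decision: Fix pH 8 for all runs, omit a preliminary comparison, and devote the samples to extrusion speed.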